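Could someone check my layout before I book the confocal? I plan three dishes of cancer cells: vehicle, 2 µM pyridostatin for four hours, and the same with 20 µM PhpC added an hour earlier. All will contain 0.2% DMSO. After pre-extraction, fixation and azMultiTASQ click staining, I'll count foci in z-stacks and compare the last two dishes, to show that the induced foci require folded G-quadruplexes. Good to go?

Best answer: Most people would ask whether two drugs mean twice the solvent, but your DMSO is matched throughout.

What catches my eye is that one compound appears only in combination. When a blocker has its own effect on a measurement, the combined sample starts from a different level, and its final value can't tell you how far the stimulus moved it.

Your blocker is PhpC, and although you'd expect a destabilizer to lower the starting level, under this protocol it can raise it. Allow for roughly 1.5 times the nuclear foci and 4.5 times the cytoplasmic foci. Nobody knows why, and those sizes rest on thin evidence. Still, your third dish could match or beat your second even with the pyridostatin response largely suppressed, and you'd decide that the foci don't need folding.

Add a fourth dish with 20 µM PhpC alone for the full five hours, and look for a smaller pyridostatin-induced rise on that background. Call the mean counts V (vehicle), L (ligand), P (PhpC) and PL (both). Score nucleus and cytoplasm separately, with nucleoli excluded and thresholds fixed. In each independent experiment, calculate R = (PL/P)/(L/V), then test log R across experiments. You want L/V clearly above one and R below one. Because a larger baseline shrinks a ratio automatically, also check that PL − P is less than L − V, and report P/V separately.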